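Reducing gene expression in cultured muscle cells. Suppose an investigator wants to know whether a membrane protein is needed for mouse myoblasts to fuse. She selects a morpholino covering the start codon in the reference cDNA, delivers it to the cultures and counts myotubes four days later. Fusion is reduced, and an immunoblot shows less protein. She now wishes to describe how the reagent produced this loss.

An oligo designed against mature mRNA also encounters its unspliced precursor, and an immunoblot cannot tell which encounter mattered. Start codons often lie in internal exons, and binding within such an exon can cause it to be skipped. A target divided between two exons may instead cause retention of the intron between them, even when only some 12 consecutive bases can pair. Retention of this kind is sparsely documented, and some morpholinos alter no splicing, so each reagent needs testing.

The investigator should map her target onto the gene and perform RT-PCR at the concentration used in the fusion assay. Primers in the exons bracketing the targeted exon or junction reveal skipping as a shorter product and retention as one longer by the intron's length. Long introns require an additional intronic primer.

A retained product must persist after DNase, disappear without reverse transcriptase and be enriched over control-treated cultures. Sequencing then identifies premature stops. Because nonsense-mediated decay can hide abnormal transcripts, she should measure loss of correctly spliced RNA against a reference transcript. A non-overlapping morpholino and a check of paralogue splicing complete the analysis.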